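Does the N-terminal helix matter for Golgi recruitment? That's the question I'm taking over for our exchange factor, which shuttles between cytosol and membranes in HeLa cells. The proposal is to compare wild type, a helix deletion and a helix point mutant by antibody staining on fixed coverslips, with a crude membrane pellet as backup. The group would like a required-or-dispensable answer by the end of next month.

I should measure the Golgi's share of each construct in live cells before answering. A stained mutant can look normal with only about a fifth of its usual share left. That is known for truncated GBF1 in Triton-permeabilized HeLa cells, which is reason enough to check our protein. A diffuse stain wouldn't settle things either, because processing can destroy real localization. The pellet is no backup, since poorly targeted mutants pellet too.

First I'll make GFP fusions and express them at matched levels near the endogenous one. GFP alone will tell me what overlapping cytosol contributes.

To mark the Golgi independently, I'll give the cells 1 µM BODIPY TR ceramide complexed with BSA for 30 minutes at 37°C, wash, and chase for another 30 minutes. Then I'll take live confocal images at 37°C, keeping faint cytosol detectable and the Golgi below saturation.

The Golgi mask will come from the dye channel, with a starting threshold of the image mean plus five standard deviations. The GFP channel's mean will give me cell outlines. I'll look over the masks and hold to one rule.

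After subtracting background, I'll compute 100 × summed Golgi GFP / summed whole-cell GFP for 20–30 cells per construct, spread over independent transfections. Wild type may put only a tenth of its signal there, so I must read the mutants relative to it. I won't equate a low score with no binding, and function will need a separate test with the endogenous protein inactivated.

Labs don't all see the same effects of processing. Before using coverslips in a figure, I'll measure every construct, including free GFP, live, fixed and permeabilized, with unchanged settings and a marker that survives. The shares must hold and the antibody must agree.

I'll book the heated confocal and give the group its answer from the live numbers.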